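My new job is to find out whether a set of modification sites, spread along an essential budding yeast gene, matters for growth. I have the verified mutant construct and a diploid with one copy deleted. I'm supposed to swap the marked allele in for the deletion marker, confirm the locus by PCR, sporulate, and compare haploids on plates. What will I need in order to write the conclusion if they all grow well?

I need to know which substitutions those particular haploids contain. It is tempting to assume that a deleted target forces them all in together. With *CDC24*, though, haploids can have the right marker and PCR product while reading as wild type at one or both of the two sites closest to the 5′ end. Its extent beyond that gene and fragment design isn't established, so I'll regard my integrants as unconfirmed.

My main addition is therefore to prepare genomic DNA from each haploid I mean to assay, sequence the allele end to end, and tick off every change against the construct. The plasmid's sequence tells me only what I put in. A site that comes back wild type has not been tested, and its loss doesn't show that it matters either.

Should losses persist, I can put the complete allele on a centromeric plasmid in the diploid and recover deletion haploids carrying it, alongside a wild-type control on that vector. Better retention isn't established, so they get sequenced as well. I'll write my conclusion about the changes I can actually read.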